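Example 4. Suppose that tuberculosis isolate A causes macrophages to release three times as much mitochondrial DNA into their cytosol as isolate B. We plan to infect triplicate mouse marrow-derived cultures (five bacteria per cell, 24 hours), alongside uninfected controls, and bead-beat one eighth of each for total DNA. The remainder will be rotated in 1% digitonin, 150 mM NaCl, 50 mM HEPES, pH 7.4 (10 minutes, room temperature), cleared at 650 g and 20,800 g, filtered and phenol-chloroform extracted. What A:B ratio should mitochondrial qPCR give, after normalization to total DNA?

Let's start with what the qPCR responds to. It counts mitochondrial sequences in the cleared extract, whether they reached the cytosol during infection or escaped during our extraction. We therefore need to open the plasma membrane while leaving mitochondria intact.

Digitonin can do that because it prefers cholesterol-rich membranes, but the selectivity depends on dose. Selective permeabilization typically uses roughly 20 to 50 µg/mL. Our 1% is 10 mg/mL, hundreds of times higher and in the range used to solubilize inner membrane respiratory complexes. Ten minutes at room temperature should breach mitochondria extensively. The spins and filter remove intact organelles and debris, but much of the liberated DNA will pass through.

How much leakage would matter? Suppose, for illustration, that B puts 1% of its host's mitochondrial DNA into the cytosol and A puts 3%. If extraction releases just a tenth of the remainder, we recover 10.9% and 12.7%, a ratio of about 1.2. If it releases half, the ratio is about 1.02. Normalizing to total DNA corrects for input but cannot remove this background.

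Now imagine that infection caused no release at all. We would still see abundant mitochondrial DNA in every extract, including the uninfected controls, so the real effect and no effect would look almost identical.

We should expect an A:B ratio near 1, despite the true threefold difference. To recover that difference, we should titrate digitonin from around 25 µg/mL on ice, choosing conditions that release a cytosolic marker such as GAPDH while keeping matrix proteins such as TFAM or citrate synthase in the pellet. We should check this in infected cells too, and confirm that uninfected extracts contain only a tiny share of total mitochondrial DNA.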